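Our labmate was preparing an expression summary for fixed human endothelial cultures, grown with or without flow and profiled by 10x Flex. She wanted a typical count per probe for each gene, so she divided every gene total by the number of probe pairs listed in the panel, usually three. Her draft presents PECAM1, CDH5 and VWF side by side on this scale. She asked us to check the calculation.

Her denominator counts probes that may contribute almost nothing. A gene's best probe can exceed its others by two orders of magnitude, and dividing by three then understates that probe about threefold. A gene with three comparable probes suffers no such penalty.

She needs to see the per-probe means, which the gene matrix conceals. Using called cells in the raw probe matrix, she should pool flow and static cultures and average each probe with zeros included. She can then remove probes whose mean is under 0.2 times their gene's highest, divide each cell's remaining counts for that gene by the number of probes kept, and normalize. A sizable minority of probes may go. One list should serve all samples, and ratios for barely detected genes should be treated cautiously.

Before redrawing, she should verify that the top probes mark the expected cells and that the removed ones reveal no rare population. This approach is a heuristic without demonstrated gains in accuracy, so she should also try 0.1, 0.3 and plain sums. None of these gives absolute transcript numbers.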